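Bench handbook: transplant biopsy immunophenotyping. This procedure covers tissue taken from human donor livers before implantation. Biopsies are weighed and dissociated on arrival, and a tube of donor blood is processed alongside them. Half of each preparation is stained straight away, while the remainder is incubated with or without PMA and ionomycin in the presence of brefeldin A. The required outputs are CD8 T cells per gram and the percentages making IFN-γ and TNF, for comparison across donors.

Most T cell panels dump CD14 to remove monocytes, but in liver this also discards genuine CD8 T cells that have apparently taken up myeloid CD14. They are among the strongest cytokine producers. The loss may be around a tenth, or close to half in some donors, so no fixed correction works.

1. Put CD14 alone on a detector with low spillover spread. This matters most, because a shared channel cannot distinguish these cells from unwanted lineages.
2. Dump only CD19, plus CD66b if desired. Avoid HLA-DR, CD36, TLR2 and TLR4, which mark the same T cells, and retain CD56-positive T cells to keep the count complete.
3. Apply Fc block and favour Fc-silenced recombinant anti-CD14, to limit false staining.
4. Gate scatter-defined lymphocytes, tight singlets, live cells, then CD45-positive, dump-negative, CD3-positive and CD8-positive events. Remove CD4-positive cells if the panel allows. Scatter and CD3 take care of monocytes.
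5. Now inspect CD14 against a fluorescence-minus-one or isotype control. Take the positive fraction, f, from the fresh aliquot, because incubation with myeloid cells or bacterial products can increase it.
6. Compare size, CD45 and T-cell receptor staining between subsets, since T cell–monocyte pairs can imitate positive cells. They should match, and donor blood should be almost negative. Add imaging cytometry when available. Do not require CD14 RNA, as borrowed protein needs none.
7. Calculate each cytokine response as fp + (1 − f)q, with p and q the responding proportions of CD14-positive and CD14-negative cells. Record f and f(p − q), which show what dumping would cost in cells and response.
8. Report totals, both subsets and unstimulated readings, because subtracting background masks constitutive production.
9. Review f across our own donors, alongside age, dissociation method and any freezing. Other groups' results are mixed, so the effect may be small in our cohort.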